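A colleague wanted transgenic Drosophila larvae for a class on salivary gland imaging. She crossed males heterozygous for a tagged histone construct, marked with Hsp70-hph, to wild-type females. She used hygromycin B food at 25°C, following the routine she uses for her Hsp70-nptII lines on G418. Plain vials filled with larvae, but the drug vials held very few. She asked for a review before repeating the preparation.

Most people would lower the dose, but that risks admitting non-carriers. Leaky Hsp70 expression that suffices for G418 can fail for hygromycin, so she should try induction: 37°C for 30 minutes on days 1, 3, 5 and 7 after setup, until harvest.

The evidence concerns adults from one insertion, so she should compare heated and unheated vials across doses, including vehicle and wild-type controls. She wants the lowest dose leaving no wild-type larvae and about half the cross's equally heated vehicle yield, with PCR confirming that the survivors are carriers.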